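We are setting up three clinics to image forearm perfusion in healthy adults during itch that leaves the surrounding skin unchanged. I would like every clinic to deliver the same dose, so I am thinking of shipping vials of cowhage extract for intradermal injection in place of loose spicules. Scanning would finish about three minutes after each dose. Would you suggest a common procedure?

Ship BAM8-22 instead. Moving cowhage from spicules to a syringe turns about 1 cm² of vasodilation into a flare some ten times larger, and it hurts more often. My bet is that the injection brings in mechano-insensitive C-fibres, the ones that widespread flare relies on.

Have every clinic inject 50 µL of 0.04 mg/mL BAM8-22 intracutaneously, in sterile synthetic interstitial fluid at pH 7.4. β-alanine at 100 mM also works. Both avoid widespread flare over your time window and make around four in five people itch mildly. Warn volunteers that mild pain is common, and expect a little local redness with BAM8-22.

Add vehicle as an injection control and histamine to verify each imager, with separate sites and 10 minutes between injections. Scan at baseline, halfway and at the end, and record itch and pain separately. As a first try, I'd draw the line for widespread flare at about 1 cm², letting local responses run a touch over. Use one solution at all three clinics, and accept trials only after checking their scans and ratings.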